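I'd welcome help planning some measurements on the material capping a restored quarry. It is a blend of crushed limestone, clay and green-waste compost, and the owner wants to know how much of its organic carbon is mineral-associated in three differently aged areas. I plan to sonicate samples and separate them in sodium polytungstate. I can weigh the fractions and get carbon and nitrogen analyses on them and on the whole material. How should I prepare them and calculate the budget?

The usual preparation is to wash the heavy fraction free of salt, which also washes out carbon. In sandy loam to clay topsoils, three washes cost about a tenth of total organic carbon, ranging from almost none to a fifth. The loss varies by soil, so a uniform protocol still skews comparisons. Its size isn't established for a manufactured blend like yours, so I would work as follows.

1. Have the reagent powder analysed for carbon and nitrogen, as some will remain in your samples. Ask whether the analyser can tolerate it.
2. Record starting dry masses and use the same liquid for all three areas.
3. Collect the light material and draw off the remaining liquid. Without rinsing, dry the heavy fraction, weigh it with its salt and homogenise it.
4. Remove carbonates from the analytical portions, including the whole material. Acid fumigation in a fume hood is workable for soils, but with so much limestone you should confirm that removal is complete.
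5. Calculate each pool as organic carbon concentration times fraction mass, divided by starting dry mass. Keep the salt in both heavy-fraction figures and the dilution cancels.
6. Divide the summed pools by the whole material's organic carbon to get recovery. Expect it to fall somewhat short.
7. Work out nitrogen recovery separately, even with a nitrogen-free reagent, because leaving out the washes won't fix it. If your powder contains nitrogen, try a low-nitrogen grade first. Recovery near 100% can still be contamination balanced by loss.
8. Before adopting any washing, compare carbon recovery in washed and unwashed replicates from each area. With few replicates, a loss of a tenth can miss significance, so ask how large a loss your data still allow.

Unless that comparison rules out a loss the owner would care about, report the unwashed values, and wash only separate portions needed for salt-free analyses.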